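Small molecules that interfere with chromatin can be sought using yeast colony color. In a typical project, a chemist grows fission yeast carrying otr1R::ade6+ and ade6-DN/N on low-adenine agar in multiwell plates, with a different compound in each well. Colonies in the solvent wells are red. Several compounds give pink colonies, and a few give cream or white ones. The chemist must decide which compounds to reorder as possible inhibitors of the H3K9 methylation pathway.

A perfect, specific inhibitor of this pathway should make cells resemble a clr4∆ mutant, which has no H3K9 methylation. That mutant's appearance depends on its endogenous ade6 allele. Although it is close to white with ade6-m210, it remains clearly pink with ade6-DN/N. In this assay, then, pink may already represent full inhibition, and ranking compounds by whiteness could discard the best one.

Extra whiteness suggests some other activity. Mutations affecting Hsp90, Mas5 or RNA polymerase II transcription can give near-white colonies, and a compound might act on the same processes. Anything that shuts down an earlier step in pigment production could also whiten cells with the reporter still silent.

First, confirm the allele and include the parent and clr4∆ ade6-DN/N on each plate, using the same solvent concentration, agar and incubation time as in the test wells.

Second, give priority to compounds that reproduce the clr4∆ shade. This choice matters most, since later assays cannot recover a discarded compound. List the near-white wells separately.

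Third, retest across a range of doses beside the controls, and check growth on rich medium. Marked growth inhibition lowers a compound's priority. Strong growth without adenine should not raise it, since chaperone mutants outgrow clr4∆ there.

Fourth, use RT-qPCR to verify that the reporter transcript rises, and measure tlh or cenH as well. A strong rise at these sites points toward general heterochromatin loss, whereas RNAi and chaperone defects leave them largely silent.

Finally, measure H3K9me2 by ChIP at native dg repeats and tlh, relative to act1. Complete pathway inhibition should bring both to background. ChIP at the reporter alone would not exclude an RNAi defect.

The color evidence comes mainly from a modest set of mutants, and findings across laboratories are mixed. Check in your own plates that matching the control actually enriches for compounds that remove the mark.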